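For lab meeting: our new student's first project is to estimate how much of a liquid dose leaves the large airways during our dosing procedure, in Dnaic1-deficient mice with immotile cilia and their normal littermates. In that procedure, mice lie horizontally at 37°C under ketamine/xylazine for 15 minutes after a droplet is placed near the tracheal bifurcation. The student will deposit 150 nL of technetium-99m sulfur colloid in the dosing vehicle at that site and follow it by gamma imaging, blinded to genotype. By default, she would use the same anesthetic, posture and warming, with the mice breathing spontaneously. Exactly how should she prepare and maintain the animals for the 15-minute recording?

Your aim is to estimate what leaves the large airways during your dosing procedure, so the conditions of that procedure define what she should reproduce.

The obvious worry is that ketamine/xylazine can depress breathing and mucociliary transport, perhaps narrowing the difference between genotypes. That would matter if you wanted clearance in awake mice. Your dosed mice spend these same 15 minutes under that anesthetic, however, so any suppression belongs in the answer. Changing the agent or imaging them awake would measure a different situation.

Liquid might also move by spreading, drainage or airflow, even with immotile cilia, though results differ between labs on how much quiet breathing clears. Those routes operate during dosing too, and she is using the same vehicle at the same site. Tilting the mice, ventilating them or adding humidified air could alter that movement. Cooling would slow normal cilia, but your usual warming already covers that.

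The label gives no reason to change the preparation either. Sulfur colloid is not appreciably absorbed over this interval, so it follows material physically carried out of the region, and technetium-99m loses only about 3% of its activity in 15 minutes, which routine decay correction handles. The anesthesia that already keeps your mice lying still for this period should also serve for imaging.

She should therefore anesthetize both genotypes with your usual ketamine/xylazine dose and route, confirm adequate depth, and keep your usual interval between induction and dosing. She should place the 150 nL near the bifurcation by your normal technique and start recording immediately, with each mouse horizontal in the usual orientation, maintained at 37°C and breathing spontaneously under routine monitoring for the full 15 minutes. Departing from those conditions is what would risk biasing your estimate, so have her go ahead with her default.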